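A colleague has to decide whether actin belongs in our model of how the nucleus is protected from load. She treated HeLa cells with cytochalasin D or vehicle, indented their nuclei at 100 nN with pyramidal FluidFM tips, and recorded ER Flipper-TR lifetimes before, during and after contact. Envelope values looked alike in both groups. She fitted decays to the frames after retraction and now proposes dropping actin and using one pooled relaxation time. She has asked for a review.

The usual analysis takes retraction as the end of loading and everything afterwards as passive recovery. With a deeply inserted pyramid, however, withdrawal appears to deliver a second stress, and envelope and ER lifetimes rise above their indented values. A fit starting after retraction conceals that jump. Pyramids can also mask the effect of actin disruption, so neither modelling decision is supported yet.

1. Reanalyse the existing images with separate envelope, ER and contact site masks. Use two-exponential reconvolution, fix the short component within each image and retain the long one.

2. For each cell and region, subtract baseline from the indented lifetime to get the loading response. Subtract the last contact value from the first retracted value to get the withdrawal response. Slow recovery cannot make the latter positive, so such traces should not supply a passive relaxation time.

3. Most importantly, repeat drug and vehicle with sharpened cylinders of similar stiffness, using a 1 µm aperture and 50° bevel. These avoid the rise and load the ER less, probably by displacing less volume. Actin disruption may then show as a higher envelope lifetime.

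4. Set the force with a series at 1 µm/s. Expect cylinders to puncture around 10–50 nN and pyramids around 50–100 nN, and regard 150 nN as penetrating.

5. Standardise hold duration and retraction speed. Take 18–40 second images before contact, throughout the hold, straight after withdrawal and through to about five minutes.

6. Include untouched cells and cells held indented for the same total time. A withdrawal rise must exceed both drift and creep, and even then a lipid packing dye cannot prove a mechanical cause.

Base both the actin term and any relaxation time on the cylinder data. These expectations rest on few cells and one setup, so she should first measure the size and duration of the rise in a pilot.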